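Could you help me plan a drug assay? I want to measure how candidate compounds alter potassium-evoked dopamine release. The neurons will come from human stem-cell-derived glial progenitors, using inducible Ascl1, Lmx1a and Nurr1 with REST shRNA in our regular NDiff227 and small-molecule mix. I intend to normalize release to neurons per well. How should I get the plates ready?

Equal neuron counts can conceal tenfold differences in dopaminergic content. Your medium leaves only a few percent positive for tyrosine hydroxylase (TH), whereas cocktail-free B27/Neurobasal gives about a third by day 21, with depolarization-evoked dopamine release.

Keep doxycycline (2 µg/mL) on from day 1. On day 3, replace both base and mix with Neurobasal, B27 minus vitamin A (1:50), non-essential amino acids and L-glutamine (1:100 each), penicillin-streptomycin (1:500), 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP. Confirm release on day 21, then test compounds, recording TH counts per well.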